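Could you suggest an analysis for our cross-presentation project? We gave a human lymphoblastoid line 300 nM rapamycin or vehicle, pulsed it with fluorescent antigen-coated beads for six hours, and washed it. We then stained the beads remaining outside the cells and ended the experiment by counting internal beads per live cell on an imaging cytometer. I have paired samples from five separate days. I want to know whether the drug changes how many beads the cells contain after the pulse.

These counts arise as each cell takes in beads and retains them over the pulse, while the outside stain separates those beads from ones stuck to its surface. You are measuring the quantity of interest directly.

More care is needed when presentation is inferred from T-cell IFN-γ. Rapamycin-treated B-cell lines can stimulate T cells less well after washing, even with minimal peptide that needs no processing. A claim about processing then requires a matched peptide arm and an uptake measurement. Your experiment ends at the cytometer, however, so there is no T-cell response to suppress, and the ordinary comparison with vehicle is right.

Apply the same live, single-cell gates to every sample and calculate mean internal beads per cell, including cells with none. For each day, take ln(drug mean / vehicle mean). Average the five values and form a 95% confidence interval as the mean ± 2.78 × SD/√5. Exponentiate the mean and both limits, and report them as the fold change in bead content. You do not need a peptide arm.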